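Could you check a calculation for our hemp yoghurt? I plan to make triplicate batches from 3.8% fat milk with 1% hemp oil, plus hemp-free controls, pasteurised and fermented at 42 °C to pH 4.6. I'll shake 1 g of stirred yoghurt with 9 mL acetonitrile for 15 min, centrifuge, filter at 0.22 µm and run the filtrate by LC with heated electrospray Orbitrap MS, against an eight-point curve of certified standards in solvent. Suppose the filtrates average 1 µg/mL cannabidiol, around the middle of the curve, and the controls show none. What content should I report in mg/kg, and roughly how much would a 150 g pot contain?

The straightforward result is about 10 mg/kg. One gram of yoghurt plus 9 mL of acetonitrile gives roughly 10 mL of extract, so 1 µg/mL corresponds to 10 µg of cannabidiol per gram.

That would be an underestimate if much of the cannabidiol, which is fat-soluble, stayed with the fat or protein. However, your sample contains only about 50 mg of fat against 10 mL of roughly 90% acetonitrile, a volume ratio near 1 to 200. Cannabidiol would have to prefer the fat about twentyfold for you to lose even a tenth, and it dissolves very well in acetonitrile. The solvent also denatures and precipitates the proteins, releasing what was bound to them.

Co-extracted material could also alter the electrospray signal relative to your solvent standards. Here the protein and most of the triglyceride are left behind, the sample is diluted tenfold, and lactose and salts elute well before cannabidiol on a usual reversed-phase column. Any remaining effect is likely to be modest. Spiking your hemp-free yoghurt would quantify it if you need a formal recovery figure, but it is unlikely to change an estimate at this precision.

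Your calculation therefore holds. Report about 10 mg/kg, with the standard deviation across the three batches, which gives roughly 1.5 mg of cannabidiol in a 150 g pot.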